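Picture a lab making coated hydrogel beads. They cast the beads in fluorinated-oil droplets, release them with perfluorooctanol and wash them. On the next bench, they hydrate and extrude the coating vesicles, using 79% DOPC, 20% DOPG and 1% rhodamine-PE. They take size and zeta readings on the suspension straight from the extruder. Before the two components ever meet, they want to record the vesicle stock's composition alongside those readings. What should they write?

They should write 79:20:1, as prepared. Some of you hesitated when you heard about the oil, so let's consider when that worry is justified.

Suppose you put small vesicles inside those droplets with Krytox and magnesium, fused them and released the product. You would hold on to DOPC and the dye only about a third as well as DOPG. Your membranes would come out richer in DOPG, with a more negative zeta potential. We suspect that the missing lipid enters the oil, though that isn't settled. You would then measure each lipid's retention by LC-MS, divide your target fractions by those retentions, rescale, and check what you actually made.

Now ask what went through the droplets in our example. Only the beads did. The lipids went from a dry film into buffer and through a filter, and hydration and extrusion produce no detectable change in their ratio. Applying a threefold correction would turn a sound label of 20% into a false one of about 43%. So they record the mixing ratio, note the buffer used for the zeta reading, and carry on.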